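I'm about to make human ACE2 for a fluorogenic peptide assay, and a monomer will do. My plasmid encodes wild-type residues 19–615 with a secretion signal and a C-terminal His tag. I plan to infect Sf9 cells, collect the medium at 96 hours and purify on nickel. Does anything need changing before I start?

No, go ahead. The construct that needs special handling is the full ectodomain, residues 19–740, which strips its own C-terminal His tag in insect culture. That one calls for T371W or, for active enzyme, 1 mM EDTA followed by zinc restoration.

Yours stops at 615, and in practical experience this catalytic domain purifies with an ordinary C-terminal tag. It lacks the dimerizing neck, which you don't need. The mutation would cripple your assay, and EDTA would needlessly cost protein. Culture as planned, exchange into binding buffer and run your normal nickel column.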